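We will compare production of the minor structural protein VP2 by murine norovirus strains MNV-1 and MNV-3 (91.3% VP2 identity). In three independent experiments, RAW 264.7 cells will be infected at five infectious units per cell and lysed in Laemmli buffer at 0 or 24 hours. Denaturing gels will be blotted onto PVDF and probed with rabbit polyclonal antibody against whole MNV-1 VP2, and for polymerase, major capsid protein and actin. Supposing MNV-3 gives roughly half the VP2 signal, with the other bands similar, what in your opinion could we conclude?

Let's follow VP2 from the infected cell to the band. At five infectious units per cell, nearly all cells should be infected, and similar polymerase and capsid bands suggest comparable infections. VP2 is translated from the same subgenomic RNA as the major capsid protein, by termination and reinitiation, so a selective difference in synthesis is possible. By 24 hours, however, some VP2 may have been degraded, and some will have left in virions or dying cells. If we discard the medium, we measure only what remains. Similar capsid signals argue against a twofold difference in general release, though they cannot exclude faster VP2 turnover.

Next we solubilise, separate and transfer the protein. Laemmli buffer should recover both versions well, and two proteins so alike in size and sequence are unlikely to differ twofold in transfer or retention on PVDF.

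Then we turn protein into signal, using an antibody raised against one of the two competitors. In roughly 208 residues, 91.3% identity means about 18 differences. A polyclonal serum will probably recognise both proteins, but on a denaturing blot much of its binding may depend on a few dominant linear epitopes. Substitutions in one or two of those could remove half the signal, in exactly the direction we see. Our other bands use different antibodies and cannot reveal this, and all three experiments would repeat the same bias.

So we can conclude that MNV-3 lysates give half the reactivity with this antibody, but we cannot yet say that MNV-3 makes less VP2. We should blot dilution series of both recombinant VP2 proteins, quantified independently or through an identical tag, and read each strain against its own curve. Mass spectrometry of shared peptides would also work. If the gap survives, we have less cell-associated VP2 at 24 hours, and pulse labelling could then distinguish synthesis from loss.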